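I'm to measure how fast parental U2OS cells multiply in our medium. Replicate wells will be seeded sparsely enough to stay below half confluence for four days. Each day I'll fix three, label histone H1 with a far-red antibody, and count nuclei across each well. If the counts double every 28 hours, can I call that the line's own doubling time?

Crowding is the usual objection, but these wells will always have room to spare.

What makes me pause is that every cell I count carries a label on the very structure it must copy to divide. Labels on working machinery can change its pace, leaving no untouched baseline. Bafilomycin, added to measure cellular recycling, itself raises a signal that starts recycling, probably through oxidative stress. And in U2OS, stable lentiviral expression of H1-Maroon1, the FUCCI-4 histone marker, can slow proliferation. For live phase timing I'd delete it, keep the other three reporters, and leave the often arrested cells brightest for Cdt1 and SLBP out of the sort.

But a label can only slow a cell that is alive. Mine arrives after fixation, when every division I'm counting has already happened. So yes, 28 hours would be the line's doubling time under these conditions. I'll fix, stain and count as planned.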